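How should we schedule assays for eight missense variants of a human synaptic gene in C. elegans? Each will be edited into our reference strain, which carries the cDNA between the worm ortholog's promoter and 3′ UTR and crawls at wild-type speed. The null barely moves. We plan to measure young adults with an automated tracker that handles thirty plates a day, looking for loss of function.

Scorer bias would ordinarily come up first, but automated tracking removes that judgment.

Any variant comparison needs a reference that works, and a human cDNA in native surroundings doesn't always provide one. PTEN placed that way at daf-18 resembles a null despite being transcribed, possibly from low protein, whereas it rescues with GFP::T2A, the unc-54 3′ UTR and a retained cassette. With a null-like reference, damaging variants have nowhere to fall.

Your reference crawls normally while the null barely moves, so this construct evidently supplies enough activity. Keep it, and schedule in the ordinary way. Run four variants a day with reference, null and wild type, at four plates each, for twenty-eight plates. Randomize their order, test each variant on three days, and compare it with that day's reference, using plates as replicates.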